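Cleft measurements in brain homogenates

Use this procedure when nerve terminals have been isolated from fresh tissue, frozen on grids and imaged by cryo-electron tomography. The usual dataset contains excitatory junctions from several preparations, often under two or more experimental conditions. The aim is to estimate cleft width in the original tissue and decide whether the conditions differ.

1. Freeze the supernatant from a 10-minute spin at 800 g. It retains terminals with sealed postsynaptic compartments alongside those with open patches, providing an internal control.
2. Assign every junction to sealed, open or uncertain by following its postsynaptic membrane through all slices. This is the essential step, because open patches can widen the cleft by nearly a third while the density looks undisturbed. Sealed compartments usually keep approximately intact spacing.
3. Measure with fixed landmarks and tabulate by class. A combined mean runs at roughly 32 + 8f nm, with f the proportion open, so unequal breakage can resemble a treatment response.
4. Record the open-minus-sealed difference for every preparation. Widening is not established for all protocols or for inhibitory synapses, so confirm that it repeats here.
5. Check sealed terminals against intact synapses before calling their width native. If both classes deviate, review buffers, tissue source and measurement settings, since these affect both.
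6. Save open structures for receptor averaging, where their thinness helps.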